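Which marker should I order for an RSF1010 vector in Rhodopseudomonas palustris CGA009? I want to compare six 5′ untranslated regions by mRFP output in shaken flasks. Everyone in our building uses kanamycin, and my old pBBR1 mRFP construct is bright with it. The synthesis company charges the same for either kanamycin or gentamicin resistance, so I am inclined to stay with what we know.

Order gentamicin resistance and use 300 µg/mL. Kanamycin's success with pBBR1 doesn't carry over reliably to RSF1010, where most cells may lack plasmid even though the flask grows and fluoresces.

Before ordering all six, test one finished construct. Quantify its marker and chromosomal dxs by qPCR of mid-exponential total DNA. Marker divided by dxs should be at least one. Also check that wild type stops growing quickly and yields no colonies within ten days of drug-free plating. Supporting data are limited, so kanamycin remains acceptable if it passes those checks.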